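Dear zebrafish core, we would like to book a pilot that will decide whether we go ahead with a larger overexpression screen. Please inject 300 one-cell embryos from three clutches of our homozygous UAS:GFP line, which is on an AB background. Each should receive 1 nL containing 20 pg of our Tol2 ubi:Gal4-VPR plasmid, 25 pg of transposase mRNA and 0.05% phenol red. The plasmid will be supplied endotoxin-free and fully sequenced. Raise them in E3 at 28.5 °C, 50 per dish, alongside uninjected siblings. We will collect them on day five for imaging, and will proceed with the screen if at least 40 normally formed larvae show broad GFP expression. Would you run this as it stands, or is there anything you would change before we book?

You need 40 of 300 embryos, or about 13%, so I would first see how much room ordinary losses leave. Assuming 60% are fertile, survive injection and develop normally, and a third to a half of those express broadly, you would get 60 to 90 larvae. The volume, transposase, phenol red and rearing density are all routine, and an endotoxin-free, sequenced plasmid gives me no reason to lower that estimate. Homozygous parents should give every embryo a reporter. UAS silencing could cost you some signal, but using three clutches offers reasonable protection against one poor parent.

That estimate, however, treats broad expression and normal development as independent, which they may not be with this driver. Strong activation domains can be toxic by tying up transcriptional machinery, and you are expressing a very strong one from an early, ubiquitous promoter. Assuming a plasmid of about 10 kb, 20 pg is roughly two million copies, or an average of two thousand per cell at the thousand-cell stage, ignoring degradation and replication. Inheritance is uneven, so the embryos with the broadest expression may also have the most heavily loaded cells.

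How much harm would change your decision? Losing a third of the broad expressers at my lower estimate, or a little over half at my upper one, would bring you down to the threshold. Copy number cannot tell me whether that will happen, but nothing you describe excludes it. You could then arrive on day five to find mostly healthy, sparsely labeled larvae. Uninjected siblings would establish that the clutches were sound, but would not distinguish poor delivery from loss of the best expressers. Those call for opposite remedies, and you might abandon a screen that would work with less DNA. Simply lowering the dose throughout is also a gamble, since it could increase mosaicism.

I am fairly confident the pilot is worth amending before you book. Keep the 300 embryos at 20 pg and add a matching group from the same clutches at 5 pg, applying your threshold to each dose separately. Also have us separate the broad expressers on day one and record their deaths and deformities through day five.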